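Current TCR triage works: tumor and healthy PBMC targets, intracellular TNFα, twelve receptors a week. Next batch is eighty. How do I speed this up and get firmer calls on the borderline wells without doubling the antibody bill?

I'd keep the TNFα assay for the first pass, add CD107a when you retest the hits, and barcode the effectors so that four receptors share one stain. Label them with two fixable cell dyes to give unlabeled, single and double combinations, and mark the targets with a third. Stimulate each receptor separately, then pool after fixation, so a strong responder can't activate its neighbors. Eighty receptors against two targets in duplicate makes 320 cocultures but only 80 intracellular stains, plus controls.

Run two batches of forty in 96-well plates, using one effector donor and frozen aliquots of the same PBMCs, which must carry the restricting HLA. Keep your working conditions, or start with 50,000 to 100,000 effectors at 1:1 for five hours with brefeldin A. Every plate should carry an irrelevant TCR, a known positive and ideally a known weak receptor. Fixed cells can wait overnight in the fridge for a plate sampler.

Titrate the antibodies on a full-sized pool and stain in 25 to 50 µL, since a quarter to half of the recommended amount often suffices. Check that your surface clones work after fixation, and add the viability dye beforehand. First run a few of your previous receptors both pooled and unpooled to confirm that the calls agree.

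For firmer calls, gate on transduced cells using your reporter or mouse constant region, if present, and collect at least 5,000 per receptor. Set the rule in advance. A reasonable start is a tumor response at least three times, and two percentage points above, the irrelevant TCR. Adjust that against your old data.

Don't clear a hit on PBMC TNFα alone. Self-reactive CD8-derived TCRs can degranulate against normal cells while making barely any TNFα, probably because degranulation needs less antigen. How often is unknown, so retest just the hits on fresh and cultured PBMCs, with anti-CD107a from the start and monensin plus brefeldin A after an hour. Flag either marker reproducibly three standard deviations above background, using the higher of medium and irrelevant TCR controls.

Retest borderline receptors on either target using a second donor, three target ratios and class I blockade or B2M knockout targets. A reproducible, dose-dependent response that needs class I is convincing even when small. IFNγ pretreatment helps if the tumor presents poorly.

If you're short of channels, screen supernatants by IFNγ ELISA and reserve flow for hits and borderlines. An NFAT reporter line is worth building only if batches this large become routine.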